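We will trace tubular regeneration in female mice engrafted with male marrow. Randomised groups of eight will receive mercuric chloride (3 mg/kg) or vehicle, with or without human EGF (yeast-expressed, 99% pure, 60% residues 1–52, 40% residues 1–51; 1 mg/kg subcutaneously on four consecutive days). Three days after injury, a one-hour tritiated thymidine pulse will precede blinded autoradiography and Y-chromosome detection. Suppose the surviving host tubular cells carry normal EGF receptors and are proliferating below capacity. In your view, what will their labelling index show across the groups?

EGF binds its receptor through a compact fold held by three disulphide bonds, with important contacts extending to about leucine 47. Thymidine labelling then records which cells are in S phase during the pulse.

Could a shortened human protein made in yeast fail in mice? It would have to be misfolded, lack binding residues or be unrecognised by the mouse receptor. These forms lack only the last one or two of 53 residues, which are dispensable. Yeast folds EGF properly, no glycosylation is needed, and human EGF readily activates mouse receptors. A daily subcutaneous dose of 1 mg/kg is generous, and the kidney takes up circulating EGF well, so the preparation should work.

I expect the host tubular labelling index to be highest with mercuric chloride plus EGF. Mercury alone should come next, several-fold or more above baseline, because day three falls within the regenerative burst. Uninjured mice given EGF should show at most a modest rise, and vehicle controls will be lowest, at roughly 1% or less.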